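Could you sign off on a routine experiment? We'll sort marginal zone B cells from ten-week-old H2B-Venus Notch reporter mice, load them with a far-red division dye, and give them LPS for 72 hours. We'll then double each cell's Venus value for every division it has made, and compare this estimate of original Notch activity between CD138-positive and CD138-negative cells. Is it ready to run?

Your calculation runs a decay backward using one rule for every cell, while some of those cells are changing identity. Whenever a label has a second route of loss, or understates the signal to begin with, that arithmetic shortchanges the affected group.

Here that group is likely to be the plasmablasts, and you could wrongly decide that weak Notch signaling favors their formation. Among cells that have divided equally often, those with more CD138 are more often Venus-low. Chromatin reorganization or faster degradation might explain it, but neither is established. Your input matters too, since roughly half of marginal zone cells are already dim, still express plenty of the Notch target Hes1, and seem readier to differentiate.

Correcting for division alone won't recover Notch history, so amend the plan. Split the starting Venus histogram at its valley, sort both sides, and measure Hes1 or Dtx1 in each. Culture them separately, and run your calculation forward: halve each measured, background-subtracted starting value once per division, stopping before the prediction reaches background. Compare the observed values at each CD138 level with that prediction, and treat anything lower as possible extra loss.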